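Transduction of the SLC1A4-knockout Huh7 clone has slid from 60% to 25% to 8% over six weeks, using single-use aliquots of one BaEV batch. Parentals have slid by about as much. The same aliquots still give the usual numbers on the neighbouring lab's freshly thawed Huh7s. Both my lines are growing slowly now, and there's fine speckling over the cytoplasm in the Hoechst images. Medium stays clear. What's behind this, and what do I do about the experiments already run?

This is most likely mycoplasma. Cytoplasmic Hoechst speckling and slow growth in clear medium are typical, and your controls clear both the virus and the knockout.

Quarantine both lines and run a mycoplasma PCR on medium that has sat on dense cells for two or three days. Test your other cultures and tell the neighbours. If it's negative, repeat with a different assay, then consider passage drift or a bad serum lot by comparing early cells in your medium and theirs.

If it's positive, discard the cultures and opened media, clean the hood and incubator, and thaw early vials, testing before use. Check a BaEV aliquot too, since virus preps can reintroduce it. If the clone has no clean stock, treat with Plasmocin at 25 µg/ml for two weeks, retest after two weeks off the drug, and reconfirm the knockout. Remake it if that fails.

Treat all six weeks of experiments as suspect, including the 60% run. Knockout versus parental comparisons aren't safe either, because the burden may differ and mycoplasma disturbs amino acid metabolism. Testing saved pellets or frozen vials can date the onset. Keep work that clearly predates it, flag the rest, and repeat anything you intend to publish once clean parentals give their usual transduction. Then bank clean stocks and test monthly.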